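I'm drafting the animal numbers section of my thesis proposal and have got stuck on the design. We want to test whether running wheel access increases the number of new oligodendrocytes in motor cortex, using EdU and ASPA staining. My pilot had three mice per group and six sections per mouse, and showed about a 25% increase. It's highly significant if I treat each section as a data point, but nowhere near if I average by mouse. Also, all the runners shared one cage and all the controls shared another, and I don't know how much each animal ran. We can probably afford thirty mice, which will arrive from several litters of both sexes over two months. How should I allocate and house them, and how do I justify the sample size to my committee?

I'd house mice singly, fifteen with logged wheels and fifteen with locked wheels. Randomize within litter and sex, start each cohort at the same age, keep EdU dosing identical, and count blind. Analyze one value per mouse, accounting for sex and litter. If single housing isn't permitted, use same-sex pairs, with cage as the unit and less power.

Your pilot only shows feasibility, because sections are subsamples and running was confounded with cage.

Justify numbers using the smallest worthwhile effect. Fifteen per group gives 80% power to detect 1.06 standard deviations at a two-sided alpha of 0.05. That is a 21% increase if the between-mouse SD is 20% of the control mean, or 23% after losing two per group. Show a range of SDs, drawing on published counts too.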